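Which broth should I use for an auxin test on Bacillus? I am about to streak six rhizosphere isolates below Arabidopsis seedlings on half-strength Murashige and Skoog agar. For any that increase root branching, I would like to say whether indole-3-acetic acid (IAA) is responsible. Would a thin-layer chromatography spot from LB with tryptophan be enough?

Best answer: Run your plant medium alongside LB. Some Trichoderma strains yield IAA in tryptophan-fed rich broth and none detectable in dilute plant medium, yet branch roots on its agar form. That is reason to check your Bacillus.

Grow each isolate in both liquids, with and without tryptophan. Compare spot position, colour and tryptophan dependence, and test extracts on auxin reporter seedlings. Believe a negative only if you recover IAA spiked into the plant medium. Leave LB-only positives out of your explanation, and get mass spectrometry on the co-culture plates before deciding either way.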